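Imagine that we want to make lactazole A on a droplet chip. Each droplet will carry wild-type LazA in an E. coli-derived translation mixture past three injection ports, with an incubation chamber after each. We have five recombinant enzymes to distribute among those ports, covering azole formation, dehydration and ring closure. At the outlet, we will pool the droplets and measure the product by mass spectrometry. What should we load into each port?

The mass you see at the outlet records how many waters the peptide lost, and that depends on when it met each enzyme. Give azole formation, dehydration and cyclization one port apiece, and you have built the schedule that mainly yields Dha4-lactazole, one water too light. Merge just the last two, and you have the schedule for Ser10-lactazole, one water too heavy. Supplying everything at once gives the natural compound, with those errors below 1%.

So prepare one feed. It holds LazB, LazC and LazF at 2 µM apiece, LazD, LazE and Streptomyces glutamyl-tRNA synthetase at 1 µM apiece, and 10 µM Streptomyces tRNA-Glu. The buffer is 50 mM Tris, pH 8.0, with 5 mM ATP, 10 mM MgCl2 and 1 mM DTT. Inject five volumes per volume of droplet, and allow roughly 16 hours at 25 °C.

Check your chip's output against a standard by LC-MS/MS. You want doubly charged 701.20, with next to nothing at 692.20 or 710.20. Put the whole feed through port one, and close the other two.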